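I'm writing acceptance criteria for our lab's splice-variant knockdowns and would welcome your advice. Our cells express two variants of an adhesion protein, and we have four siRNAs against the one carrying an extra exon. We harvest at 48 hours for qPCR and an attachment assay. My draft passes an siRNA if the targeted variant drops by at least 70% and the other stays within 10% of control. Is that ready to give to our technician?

Replace the 10% rule with a requirement that the target fall both absolutely and relative to the other variant. Isoforms without the target sequence often move reproducibly, upward with some siRNAs and downward with others, though usually less than the target does. A skewed ratio is the ordinary outcome, and your draft could discard useful reagents. The evidence is too limited to set a universal tolerance band.

Have your technician test each siRNA separately in three independent transfections, with a non-targeting control and a second control transfection to show the noise. Every sample needs assays for both variants and a shared region. Use 2^(−ΔΔCt) to obtain the target level T and the other variant's level S, and record T, S and T/S. A change in S is real if it repeats and exceeds control variation. Label an siRNA that lowers both about equally as a whole-gene knockdown.

Passing siRNAs that move S in opposite directions are especially useful. If attachment changes the same way with both, and differently when you silence the other variant, your target is the likelier cause.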